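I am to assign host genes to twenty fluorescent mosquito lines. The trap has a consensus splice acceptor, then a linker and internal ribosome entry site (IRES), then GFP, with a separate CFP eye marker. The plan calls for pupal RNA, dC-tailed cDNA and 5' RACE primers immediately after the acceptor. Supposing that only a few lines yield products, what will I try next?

All my primers depend on one patch of a molecule that gets cut and rejoined. An assay can work beautifully on one processed form and be blind to another. I think of antibodies that stain a free HIV envelope subunit yet apparently miss its uncut precursor, though the reason there is unknown.

So a few successes wouldn't vindicate my primers. They could come from rare transcripts, while the common form lacks the patch entirely, and I'd be writing off sound lines.

Mosquito splicing can bypass a designed acceptor for a cryptic one just before the reporter, deleting linker and IRES without abolishing fluorescence. That rests on one construct, but a good consensus score doesn't protect mine.

I'll reverse-transcribe from 200–300 bases into GFP, then amplify from 120–180 and 50–100, screening out clones that carry the eye marker's leader, since CFP usually shares these sites. That should recover either form. I'll sequence the short bands as well, and take each junction from where the read leaves the cassette.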